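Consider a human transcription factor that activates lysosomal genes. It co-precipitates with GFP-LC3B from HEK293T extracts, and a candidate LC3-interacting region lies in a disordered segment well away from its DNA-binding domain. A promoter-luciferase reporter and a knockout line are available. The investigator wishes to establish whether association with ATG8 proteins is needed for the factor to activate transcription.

Two mutants should be made together. One has alanines at core positions 0 and +3. The other lacks roughly −1 through +8, removing the C-terminal flank as well while preserving localization signals. The substitution alone can mislead, because it may eliminate LC3B binding yet leave most paralog interactions, and transcription, intact.

Compare FLAG-tagged wild type and both mutants in pull-downs with GFP alone and GFP fusions of all six paralogs: LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Extract nuclei thoroughly, and use endogenous p62 recovery to verify each bait. Divide recovered factor by its input and by recovered bait, and express this relative to wild type. Reserve the term "binding-deficient" for a mutant consistently and strongly impaired with every paralog that wild type binds. Its level, distribution and turnover must be normal.

Assay both mutants for reporter activation and rescue, verify DNA binding, and corroborate the outcome by depleting individual paralogs. The suggested boundaries rest on narrow evidence and must be validated for each protein. Two alanines often suffice and are preferred when they pass the panel.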